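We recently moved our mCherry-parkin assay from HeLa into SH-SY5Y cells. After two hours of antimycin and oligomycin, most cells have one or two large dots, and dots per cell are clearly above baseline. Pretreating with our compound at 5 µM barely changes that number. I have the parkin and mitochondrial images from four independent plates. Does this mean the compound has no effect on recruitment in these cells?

The question is still open. Large dots can shrink and fade without disappearing, so counting can detect depolarization yet overlook partial inhibition.

Outline the dots, keeping the largest, and adopt two main readouts per cell: summed dot area, and mean dot intensity divided by mean intensity in the remaining cytoplasm. Report the fraction without dots too, since their area is zero and their ratio undefined. If both readouts fall across plates, without cell loss or altered mitochondrial clustering, that supports reduced recruitment at two hours.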